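A nucleic acid biochemist would naturally assume that RNase H removes every R-loop, a structure in which RNA displaces one strand of DNA. Yet some resist when the displaced strand folds into a compact quadruplex, probably because of its stability. Counting only what the enzyme removes therefore gives too low a total.

A food microbiologist might equally expect a lineage PCR to find every member of a Listeria clone. Some members have lost the marker gene, however, and stay negative however often they are tested, despite being nearly identical elsewhere. Both tests consistently omit a variant of the thing being counted.

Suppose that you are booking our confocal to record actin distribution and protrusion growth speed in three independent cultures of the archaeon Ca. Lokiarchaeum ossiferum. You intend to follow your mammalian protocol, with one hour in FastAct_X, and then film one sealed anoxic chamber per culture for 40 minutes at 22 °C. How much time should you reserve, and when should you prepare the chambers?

Your timetable assumes that a reagent established on one form of a protein will reveal a very different form. When recognition fails, every replicate inherits the same blind spot. FastAct_X stands where the enzyme and the PCR stood, and archaeal actin is the omitted variant, although the molecular reason differs and is probably weak binding. You would collect three nearly dark films whose agreement falsely suggested a scarcity of actin.

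Build the booking around what labels this organism, regardless of rankings in eukaryotes. FastAct_X and SiR-actin barely stain it, while original SPY650-FastAct shows bodies and moving protrusions. Add that at 1:1,000 and seal each chamber at least three hours before its slot. The little evidence available suggests that it halves protrusion growth speed, so prepare an unstained chamber from each culture too. Reserve four hours plus changeovers for the six films, using fluorescence to locate actin and transmitted-light films of unstained cells for native rates.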